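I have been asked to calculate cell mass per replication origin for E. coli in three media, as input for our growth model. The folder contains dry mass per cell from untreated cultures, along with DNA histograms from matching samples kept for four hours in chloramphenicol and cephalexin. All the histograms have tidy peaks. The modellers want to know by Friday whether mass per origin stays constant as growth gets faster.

Everything depends on my denominator, and these histograms may not supply it. Chloramphenicol stops protein synthesis almost immediately, but cells nearing initiation can still fire for longer than they would in rifampicin. Those rounds finish too, so tidy peaks give me no reassurance.

I can calculate Σ n·f(n), with f(n) the fraction containing n chromosomes. Assuming division stopped and forks finished, that is an upper bound on origins. Mass divided by it is therefore a lower bound. If origins are a quarter too high, mass per origin is a fifth too low.

Would the error cancel across media? I cannot assume so. Its size could vary, creating a trend or hiding one, and labs differ on the effect anyway. I need to check it here.

I will request fresh exponential cultures in each medium, sampled for mass and then split between rifampicin (300 µg/ml) and chloramphenicol (200 µg/ml), both with cephalexin (36 µg/ml). After about four hours, once the peaks are discrete and stable, the rifampicin means will be my denominators. The paired ratios will estimate the excess.

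On Friday I will send labelled lower bounds and leave constancy undecided.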